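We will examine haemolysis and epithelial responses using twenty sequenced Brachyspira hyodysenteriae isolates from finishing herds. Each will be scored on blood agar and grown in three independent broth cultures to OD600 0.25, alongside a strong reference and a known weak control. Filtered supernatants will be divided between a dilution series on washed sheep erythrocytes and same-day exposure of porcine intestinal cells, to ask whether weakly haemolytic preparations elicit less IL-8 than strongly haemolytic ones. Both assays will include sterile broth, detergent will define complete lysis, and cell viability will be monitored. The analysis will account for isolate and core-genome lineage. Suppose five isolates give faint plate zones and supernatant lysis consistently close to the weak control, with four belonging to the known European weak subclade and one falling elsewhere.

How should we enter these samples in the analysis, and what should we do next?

The five isolates look convincingly weak. Poor growth could produce a faint plate zone, but the broths were harvested at matched density and gave low lysis across three independent cultures. Insensitive erythrocytes or general loss of activity during filtration would also depress the strong reference, and filtration could not explain the plates. A different, weakly haemolytic Brachyspira species would look similar in both assays, but would be obvious in the core-genome analysis.

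The isolate outside the European subclade therefore gives little reason for suspicion. Haemolysis could plausibly be reduced by several different coding or regulatory changes, so the phenotype need not follow one branch. A sample mix-up is conceivable, but tree position alone is thin evidence for one. This isolate is in fact useful, because the other four may share surface or secreted components that alter IL-8 independently of haemolysis. A similar response to the fifth would make ancestry a less likely explanation, although one isolate cannot settle that, and the lineage-adjusted estimate will probably be imprecise.

Low IL-8 could also arise because strong preparations kill cells before they secrete much, but the viability measurements should expose that, just as sterile broth covers stimulation by the medium. Crude supernatants cannot show that haemolysin itself drives the response. The stated question, however, is whether weak preparations elicit less IL-8, which this design can address.

Enter all five as weakly haemolytic, retaining their quantitative lysis values and recording lineage separately, with four inside the subclade and one outside. Treat the cultures as replicates within isolate, so that the weak group contains five isolates rather than fifteen independent observations. Then proceed with the IL-8 comparison as planned.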